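To detect antibodies against respiratory syncytial virus, researchers often use virus particles as bait. Yet a key surface protein spontaneously and permanently refolds, and a few days of refrigeration can erase most of its original shape while the protein itself remains detectable. Leaving a specimen untreated is no guarantee of leaving it unchanged.

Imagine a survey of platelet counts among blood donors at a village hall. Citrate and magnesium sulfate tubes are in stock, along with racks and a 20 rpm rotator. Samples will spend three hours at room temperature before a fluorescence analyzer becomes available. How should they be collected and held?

This blood also faces a wait during which the form being measured can turn into something else. Single platelets correspond to the original protein, and clumps to the refolded one. The counter misses clumped platelets, so healthy donors could look deficient.

The virus can't tell us which handling is safest, since that is a fact about platelets. Gentle rotation roughly doubles the three-hour loss in citrate, to about 30%, so a mildly low result probably hides a normal count. Rotated magnesium sulfate does about as badly, but loses only around 1% standing still. EDTA counts barely change even on a mixer, making it worth ordering for donors who don't clump in it. From the present stock, choose magnesium sulfate, keep it upright, and invert only at collection and just before counting.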